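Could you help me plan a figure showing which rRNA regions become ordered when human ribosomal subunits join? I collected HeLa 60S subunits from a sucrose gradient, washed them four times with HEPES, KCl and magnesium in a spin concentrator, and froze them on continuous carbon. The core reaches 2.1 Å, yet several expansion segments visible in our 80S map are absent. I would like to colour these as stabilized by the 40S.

Hold the figure until you have tested the preparation. Your washes removed the sucrose, and free subunits can lose peripheral order without it. Neither carbon nor a sharp core excludes such damage.

1. Dilute fresh fractions once, sixfold, to 12% sucrose and 100 mM KCl. Calculate each in the diluent as (6 × target − pool)/5, and include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Concentrate to about 2 µM without washing.
3. Just before freezing, dilute tenfold into sucrose-free grid buffer, leaving 1.2%.
4. Reconstruct the old and new samples from equal particle numbers, and filter both to about 6 Å.
5. Check whether the missing segments share a face that could touch an interface.

Any segment that returns without the 40S was probably lost through handling and should stay out of your claim. Those still absent remain candidates, although expansion segments are also naturally mobile. The evidence for this recipe is limited, so try a somewhat higher sucrose level too before settling the colours.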